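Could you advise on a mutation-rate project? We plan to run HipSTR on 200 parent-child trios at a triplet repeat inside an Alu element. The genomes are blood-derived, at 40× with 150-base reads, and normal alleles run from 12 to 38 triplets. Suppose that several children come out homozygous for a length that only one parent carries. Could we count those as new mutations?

You would be inferring an event from an allele's absence, so ask whether all alleles are equally easy to see. When a measurement needs a randomly placed fragment to cover an entire object, longer objects yield fewer usable observations, and sometimes none.

Here, 38 triplets occupy 114 of your 150 bases, and the remainder has to anchor in repetitive sequence. That is probably why, at such a locus, standard callers can disagree with long-read amplicons in most carriers of longer normal alleles. HipSTR often reports just the short allele. A child who inherited a long allele unchanged could therefore look like a mutant, inflating your rate.

So no, those calls wouldn't establish mutations. Use the genomes to follow SNP haplotypes through each family. For both parents and every child, amplify the repeat from unique flanking sequence, collect about 3,000 nanopore reads through it, and genotype with TRGT. Keep to one basecalling model, because a switch could itself mimic a change between generations, however deep the data. Before treating single-unit differences as real, size a subset by capillary fragment analysis, including your candidate mutant trios.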